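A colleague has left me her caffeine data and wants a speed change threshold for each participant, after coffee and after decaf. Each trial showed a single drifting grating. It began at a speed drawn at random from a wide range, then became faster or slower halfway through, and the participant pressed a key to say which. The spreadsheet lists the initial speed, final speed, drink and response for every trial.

Is the whole step the right quantity? It misleads when a changing interval straddles the speed of a constant comparison interval. People can then compare the two endings, and the figure that matches ordinary discrimination is (v_end − v_standard)/v_standard. But her trials contain one grating with an unpredictable initial speed, so there is no standard to straddle. The difference being judged is the step itself. I'll fit the proportion of "faster" responses against (v_end − v_start)/v_start as usual, read thresholds at one criterion, and compare drinks within participants.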